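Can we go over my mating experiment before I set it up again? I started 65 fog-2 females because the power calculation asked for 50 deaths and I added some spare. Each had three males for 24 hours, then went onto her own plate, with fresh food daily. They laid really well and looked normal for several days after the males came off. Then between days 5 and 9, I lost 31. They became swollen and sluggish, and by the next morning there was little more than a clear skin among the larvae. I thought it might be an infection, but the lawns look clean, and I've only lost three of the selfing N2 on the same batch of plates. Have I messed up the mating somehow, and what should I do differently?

Your mating worked. This sounds like bagging, where larvae hatch inside the mother and consume her. Even after a 24-hour mating, females keep reproducing as egg laying weakens with age, so about half can bag, whereas selfing N2 have mostly run out of sperm by then.

1. Confirm it by looking for moving larvae inside a swollen female, checking twice daily from day 4.
2. Start about 125 per mated group, plus extra for failed matings, assuming only 40% die of old age.
3. Include as many unmated fog-2 controls, since over half may rupture through the vulva. These losses vary between labs, so check yours by recording causes throughout life.
4. Censor bagged or ruptured animals on the day, report their frequency by group, and repeat the analysis counting them as deaths, because these losses aren't random.

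If bagging losses remain unworkable, pilot a mating of a few hours so that sperm may run out sooner. Avoid FUdR, which disrupts the reproduction you're studying.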